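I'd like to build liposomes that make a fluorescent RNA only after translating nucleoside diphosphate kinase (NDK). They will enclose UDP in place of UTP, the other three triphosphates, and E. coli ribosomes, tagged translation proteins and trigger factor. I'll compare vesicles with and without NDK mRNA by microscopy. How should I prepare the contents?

Start with the fact that your switch is a molecule native to the cells providing your parts. Purification can carry such molecules along, leaving the system partly on before you add anything. A truncated DNA-unwinding enzyme, for example, can run without added ATP after overnight dialysis, probably on nucleotide it never released.

Your possible passenger is host NDK. It is known to mask dependence on the gene when CTP is made from CDP. Since it also phosphorylates UDP, I suspect your mRNA-free vesicles would light up, understating the contribution of translation. Compare the bulk mixture with and without mRNA, alongside a UDP-free blank, to find out.

The component to abandon is trigger factor. Its preparations can stay high in NDK activity after purification that cleans other proteins, and translation works without it. Add no purified NDK, and take every other tagged protein through two stringent affinity columns. Wash the ribosomes twice in buffer containing 0.33 M KCl and 1% Triton X-100. Follow with three rounds of tenfold dilution in low-salt buffer and concentration on a 30 kDa filter, especially as detergent damages liposomes. Cleaning can lower translation yield, so confirm a response to mRNA before encapsulating.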